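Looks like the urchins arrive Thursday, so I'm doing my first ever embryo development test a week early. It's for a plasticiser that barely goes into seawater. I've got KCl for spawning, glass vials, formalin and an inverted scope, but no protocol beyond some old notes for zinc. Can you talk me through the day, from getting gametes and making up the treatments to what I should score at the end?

Your zinc notes will mostly carry over, with the main changes being a solvent stock and avoiding plastic. Aim to score the percentage of normal plutei. Beforehand, rinse the glassware with acetone, let it dry, and bring filtered seawater to test temperature. Be ready on delivery, because urchins sometimes spawn after shipping.

1. Prepare five or six twofold dilutions in DMSO, and add each to seawater at 100 µL/L. Stop at the solubility limit, since droplets cause physical effects. Include seawater and solvent controls, plus zinc as a reference. Use four 10 mL vials per group with foil-lined caps, plus spare controls and chemistry vials.
2. Inject 0.5 to 1 mL of 0.5 M KCl through the membrane around the mouth, allowing six to ten animals to get both sexes. Invert females over seawater, and collect the white sperm dry, on ice.
3. Choose round, uniform eggs and rinse them twice by settling. Check that sperm swim in seawater.
4. Dilute sperm about 1:1,000 and add 1 mL per 100 mL of egg suspension. After ten minutes, at least 90% should have fertilisation envelopes. If not, add more sperm or change parents.
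5. Rinse, then add about 300 embryos per vial in 100 µL, within two hours of fertilisation. Keep mixing the suspension, as they sink quickly.
6. Incubate for about 48 hours at 20 °C for Paracentrotus, or 72 to 96 hours at 15 °C for purple Strongylocentrotus. Once spare controls show good plutei, add buffered formalin to about 4% of the volume in a fume hood.
7. Score 100 per vial blind. Normal larvae have four well-formed arms, a gut and intact skeletal rods. Record delayed and malformed ones separately.

Look for at least 80% normal in both controls before fitting an EC50. Have start and end concentrations measured if possible, because losses can be large. No effect up to solubility is a valid result.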